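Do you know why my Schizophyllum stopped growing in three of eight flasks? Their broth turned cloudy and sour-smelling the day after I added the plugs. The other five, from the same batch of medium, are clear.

Those three flasks almost certainly picked up bacteria, which can cloud and sour a broth overnight and suppress the fungus. Yeast is possible but less likely. Since the other five are clear, the contaminant probably came in at inoculation.

- The likeliest source is the plugs, because bacteria can hide under healthy-looking mycelium. Check whether the three shared a plate, and look for wet or shiny patches. If so, switch to a clean plate or stock.
- A tool or handling slip is next, especially if they were inoculated consecutively. Flame and cool the borer or scalpel between flasks.
- Individual flasks or closures may have been contaminated, particularly if the stoppers got wet. Use dry closures, autoclave at 121 °C for 20 minutes, and hold the broth for two days before inoculating.

To confirm, look at a drop of cloudy broth at 400 to 1000 times magnification for rods, cocci or budding cells. To test the source plate, put a few plugs in LB or nutrient broth at 30 °C beside an uninoculated tube. Clouding within two days in only the plug tubes implicates the plate.

Autoclave the three flasks, since even a recovered culture would give unreliable results. The other five are probably fine if the liquid stays clear around the mycelium, but streak a drop of each on nutrient agar before relying on them.

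Restart with plugs from the advancing edge of a young, clean colony, note which plate supplied each flask, and include an uninoculated control. If your only culture is contaminated, grow it on malt agar with 50 to 100 mg/L chloramphenicol, then transfer hyphal tips to antibiotic-free agar to confirm that it is clean. Open any fruiting plates in a biosafety cabinet, as inhaled Schizophyllum spores can occasionally cause airway disease.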